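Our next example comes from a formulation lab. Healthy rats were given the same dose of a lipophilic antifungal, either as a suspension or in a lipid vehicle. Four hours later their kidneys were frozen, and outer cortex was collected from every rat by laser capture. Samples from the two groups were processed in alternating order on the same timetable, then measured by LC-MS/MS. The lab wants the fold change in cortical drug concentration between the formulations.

Go ahead and divide one group's geometric mean by the other's, with a confidence interval calculated on the log scale. When would you need homogenates first? You would need them to compare different tissues, because laser capture can miss a different share of the drug in each. But look at what was collected here. It is all healthy cortex, handled alike, so the recovered fraction appears above and below the line and cancels. The absolute concentrations might run low, but the lab asked for a fold change, and that stands.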